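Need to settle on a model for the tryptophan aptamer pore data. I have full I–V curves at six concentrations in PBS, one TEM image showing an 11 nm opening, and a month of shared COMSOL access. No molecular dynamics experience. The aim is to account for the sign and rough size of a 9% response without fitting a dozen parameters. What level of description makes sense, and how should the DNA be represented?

Use a steady-state, 2D axisymmetric Poisson-Nernst-Planck model, with the DNA as an ion-permeable wall layer carrying fixed volume charge and reduced ion diffusivity, both of which change on binding. You don't need molecular dynamics. The Debye length in PBS is about 0.75 nm, so surface charge alone would poorly represent DNA extending several nanometres into the pore.

Fix the opening at 11 nm, estimate the cone angle from TEM or bare conductance, and treat PBS as roughly 150 mM NaCl. Take the wall charge from the literature and assume an unbound layer about 3 nm thick. Fit its charge and diffusivity to the blank I–V curve.

Then let binding change the thickness from h0 to h, scaling charge density as ρ = ρ0·h0/h and diffusivity as D = D0·h/h0. The diffusivity scaling is an assumption, so expect only rough agreement, but charge alone tends to underpredict the signal. Fit h at your highest concentration, and try Langmuir occupancy with one apparent Kd for the other curves, though pores need not follow it.

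Contraction strengthens rectification and slows ions, effects that add on the low-current branch (normally inner electrode positive) and tend to cancel on the other. Take your sign from the low-current branch, where a fall suggests contraction and a rise expansion. Reproducing both polarities is a stronger test than matching 9%.

Spend the first week validating an uncharged cone against its analytical resistance and refining the mesh to about 0.2 nm near the layer. Finally, vary the opening by 2 nm and the starting thickness from 2 to 5 nm. If the sign flips, the mechanism remains undetermined, and measurements at a second salt concentration are your best next constraint.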